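Each genome added to a dataset is another chance for a DNA position to go unread. I hadn't appreciated that variable positions fail most, so demanding a reading from nearly everyone strips out variation and makes a population seem more uniform than it is.

Similarly, a shape-sensitive antibody collects only some copies of a secreted protein. Those copies can have fewer missing sugars than the rest, possibly because gaps accompany faulty folding. What I take from both is that admission to the analysis can depend on the trait being counted.

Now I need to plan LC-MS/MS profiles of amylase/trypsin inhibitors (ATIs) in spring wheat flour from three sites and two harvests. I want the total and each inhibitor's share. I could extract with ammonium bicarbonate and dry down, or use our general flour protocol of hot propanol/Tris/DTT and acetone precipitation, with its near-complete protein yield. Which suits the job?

My admission test would be solvent behaviour, in place of readability or antibody binding. If ATIs pass unequally, the total shrinks and the successful ones gain an inflated share.

The general protocol can do just that, giving less ATI than bicarbonate and shortchanging 0.19, 0.53 and WASI. I can't assign the loss to solubility with confidence, since precipitation and digestion remain candidates.

I'll favour bicarbonate at 50 mM and pH 7.8, using two 0.5 mL extractions per 50 mg flour, each for 30 minutes at room temperature. As other groups don't all agree, I'll first prepare one flour per site both ways, in replicate, and compare each inhibitor's absolute amount before calculating shares.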